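When a cursor is rotated away from the hand's direction, reaches briefly become more variable, probably because planning grows noisier. A model with constant noise still follows the mean learning curve, but apparently assigns too much variability to execution.

An NMR model that gives free and peptide-bound protein one relaxation rate can also fit well. If the bound rate is really higher, it undercounts the complex. Good agreement can thus conceal error transferred from a frozen term to a fitted one.

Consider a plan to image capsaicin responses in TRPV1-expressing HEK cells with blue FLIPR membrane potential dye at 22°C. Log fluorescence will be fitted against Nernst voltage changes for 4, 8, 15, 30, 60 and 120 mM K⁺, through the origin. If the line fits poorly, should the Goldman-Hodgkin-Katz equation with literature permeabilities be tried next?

Both options freeze something uncertain, either the intercept or the permeabilities, and transfer its error to the dye's apparent charge. Borrowed permeabilities might straighten the plot while compressing its voltage axis, making capsaicin responses look as little as half their size.

Cells depart from Nernst behaviour near resting K⁺, so keep only points above 10 mM and free the intercept. Accuracy can then be about 10%, but depends on K⁺ dominance, which HEK cells sometimes lack. Check linearity and compare the charge with −0.7. A magnitude of at least 1 suggests underestimated changes. One well below 0.6 may mean overestimates of twofold or more, and requires electrical verification before use.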